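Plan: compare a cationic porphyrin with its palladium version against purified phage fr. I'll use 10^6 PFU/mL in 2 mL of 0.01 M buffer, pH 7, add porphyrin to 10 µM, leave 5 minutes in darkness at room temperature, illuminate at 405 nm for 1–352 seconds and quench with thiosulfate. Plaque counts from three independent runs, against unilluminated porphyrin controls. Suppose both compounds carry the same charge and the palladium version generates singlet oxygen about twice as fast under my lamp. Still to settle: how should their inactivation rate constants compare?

At 10⁶ PFU/mL, infectious phage is present at roughly 2 fM, so 10 µM porphyrin supplies billions of molecules per infectious particle. Even with many noninfectious particles, the phage can neither deplete the sensitiser nor consume appreciable singlet oxygen. Dissolved oxygen is roughly 250 µM, and in clean, unreactive buffer nearly all singlet oxygen returns to the ground state within microseconds. Oxygen should therefore last, and damage should scale with the generation rate.

Unequal binding could upset that scaling. Singlet oxygen travels roughly 100–200 nm in water, so porphyrin associated with a capsid about 27 nm across is disproportionately effective. However, cancelling the palladium compound's advantage would require about half as much effective binding. The compounds share their charge and framework, and palladium(II) sits in the ring plane without axial ligands, so similar association is likely. Encounters at 10 µM take far less than the five-minute incubation. Differences in absorption at 405 nm are already included in the generation rates measured under this lamp.

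The tighter constraint is the counting window. The starting titre allows roughly four logs of measurable loss, which the faster compound will exhaust in about half the time, possibly early in the series. Fitting later, plaque-free samples at the detection limit would make the slopes look falsely alike. The range of 1–352 seconds should provide enough earlier points to avoid this. Samples should stay dark through plating, since thiosulfate does not remove the sensitiser.

The palladium porphyrin should have an inactivation rate constant about twice that of the metal-free compound, reaching the same log reduction in about half the time. Obtain each constant from the initial linear slope of ln(N/N₀) against illumination time, normalising to its own dark control and using only the countable range.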